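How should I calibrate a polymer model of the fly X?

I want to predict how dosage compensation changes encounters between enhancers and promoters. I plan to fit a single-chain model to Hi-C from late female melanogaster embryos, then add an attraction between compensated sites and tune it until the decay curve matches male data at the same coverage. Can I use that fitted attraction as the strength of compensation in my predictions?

No, because that parameter would absorb every difference between the two curves. The male X slope is about 0.1 less negative even at equal coverage, but the female X is paired with its homolog and the male X is not. Lost pairing probably supplies some of the shift, and your predictions would relabel it as regulation.

Give the model separate targets for active and inactive chromatin. For each sex and state, fit log P = a + b log s over 50–375 kb, where P is the median balanced signal at separation s. Then explore pairing by running identical chains with and without tethers between homologs, keeping states fixed and allowing them to refold.

Don't subtract the simulated shift from the male data and fit what is left. Compensation could still explain much or all of the real difference, so you might delete the effect you want.

Calibrate the attraction against males with and without functioning compensation, where the X is unpaired throughout. Until you have those data, run your predictions across a range of attractions, from zero to the full fitted value.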